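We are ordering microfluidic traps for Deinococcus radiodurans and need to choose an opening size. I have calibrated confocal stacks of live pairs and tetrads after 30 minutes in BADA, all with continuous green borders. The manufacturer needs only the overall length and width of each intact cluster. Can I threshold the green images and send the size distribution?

Yes, the green borders are enough. A short BADA pulse causes trouble in this organism when you count individual cells or assess septal growth, because the septa stay essentially dark and require a membrane dye. You need only external dimensions, and your external walls are fully outlined.

Threshold the images, fill each outline, and discard clusters that touch a neighbor or the image edge. Check several masks by eye, then extract the maximum and minimum caliper diameters. Send the manufacturer the median and spread of each.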